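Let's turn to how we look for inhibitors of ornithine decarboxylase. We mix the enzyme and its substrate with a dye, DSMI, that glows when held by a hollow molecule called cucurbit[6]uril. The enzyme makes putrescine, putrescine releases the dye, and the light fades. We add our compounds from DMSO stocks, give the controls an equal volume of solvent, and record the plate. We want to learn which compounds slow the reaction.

You might think half a percent of DMSO is harmless. But that is seventy millimolar, against micromolar dye, and DMSO binds the same host. Weak binding is enough with such an excess. Around 0.056% costs you half your light, and 0.5% costs about ninety percent. Does the matched control save you? No, because it has gone dim too. Working and blocked enzymes now look much alike.

So aim for 0.005% or less in whatever you read. Use water for your stocks where possible. If you need the solvent, let the enzyme work in a separate tube, dilute samples into the reporter at set times, and read straight away. Divide your DMSO percentage by 0.005 to get the minimum dilution. Your product gets diluted too, so use standards to make sure you can still see it.

These numbers have only narrow support, so titrate DMSO yourself, with and without saturating putrescine, and find where the gap starts shrinking. Try each compound without enzyme as well. Only then can you call a bright, steady trace inhibition.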